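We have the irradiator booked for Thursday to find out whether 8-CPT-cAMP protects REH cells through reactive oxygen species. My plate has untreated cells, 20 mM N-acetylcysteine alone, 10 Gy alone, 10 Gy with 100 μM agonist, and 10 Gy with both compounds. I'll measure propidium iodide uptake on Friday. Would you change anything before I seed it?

Replace the N-acetylcysteine with 100 μM ascorbate, and test that together with the agonist in unirradiated wells. N-acetylcysteine plus 8-CPT-cAMP causes heavy apoptosis in REH cells even though each is tolerated separately. Your layout would mistake those deaths for ROS-dependent protection being lost.

Plate vehicle, agonist, ascorbate, and both at 0 and 10 Gy. On Friday, look at the 0 Gy combination first. If it kills clearly more than either compound, choose another scavenger, because subtraction won't fix it. Otherwise, compare protection, having checked on Thursday that ascorbate lowered ROS.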